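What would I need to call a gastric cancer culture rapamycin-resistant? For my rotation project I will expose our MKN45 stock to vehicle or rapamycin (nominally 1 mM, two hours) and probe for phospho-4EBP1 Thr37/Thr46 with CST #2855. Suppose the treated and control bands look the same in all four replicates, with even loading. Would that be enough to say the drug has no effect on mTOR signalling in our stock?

No. In MKN45 cells at that exposure, rapamycin raises the singly phosphorylated Thr37/Thr46 form roughly threefold and cuts the doubly phosphorylated form to about a quarter, with little change in total 4EBP1. Your antibody recognises both, and a band adds up whatever co-migrates. The changes might cancel and look like resistance, or the single form may contribute so little that the band falls anyway.

For the resistance question, the key step is to blot the same lysates for 4EBP1 pSer65/pThr70, RPS6 pSer235/pSer236 and both total proteins. Falling phosphorylation there shows that the drug acted. If nothing falls, check drug activity and dosing before blaming the cells.

To see what happens at Thr37/Thr46 itself, do the following:

1. Grow cells for six passages in light or heavy (Lys+8/Arg+10) medium. Treat the heavy population with rapamycin and the light one with vehicle.
2. Lyse in 9 M urea with phosphatase inhibitors. Save some of each lysate for blots, then mix 1:1 by protein.
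3. Reduce, alkylate and dilute 1:4. Digest 100–200 µg overnight with 10 µg/mL trypsin and purify on C18.
4. Couple your antibody at 7 µg per 100 NHS beads. Prepare separate beads for total 4EBP1.
5. Capture with three beads per target in 1 M KCl/100 mM Tris, pH 8.0, for 3–12 hours at 4°C.
6. Wash with PBS, then 10 mM ammonium bicarbonate, then water.
7. Spray-elute in microwells with 5 mg/mL CHCA in 50% acetonitrile/0.4% TFA.
8. Read each form's heavy/light ratio by linear-mode MALDI.

A phosphate adds about 80 Da, which separates single from double, though not pThr37 from pThr46. Isotope partners are captured and ionised alike, so each ratio is that form's treated/control change.

Start the labelling and order the extra antibodies now. Expect the other sites to fall, and when they do, record your stock's signalling as rapamycin-responsive even with a flat Thr37/Thr46 band.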